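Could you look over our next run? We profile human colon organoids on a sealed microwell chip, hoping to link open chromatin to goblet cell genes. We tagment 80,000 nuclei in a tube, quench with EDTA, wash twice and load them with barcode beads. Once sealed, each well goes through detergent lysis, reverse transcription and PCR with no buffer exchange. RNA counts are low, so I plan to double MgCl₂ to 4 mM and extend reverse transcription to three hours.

Your wells, like droplets, trap whatever accompanies the nuclei. That probably includes Tn5 and free adapters despite your cleanup. Magnesium can restart the enzyme on freshly released DNA, and adapters can act as primers. Both proposed changes are therefore likely to gain RNA while reducing the ATAC fraction of reads in peaks (FRiP). Here is my plan.

First, adopt 4 mM MgCl₂ with two additives already in the mix at sealing: 1 µM unamplifiable duplex DNA as a Tn5 decoy, and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter. Calculate these for the final well volume. This matters most, as it should protect FRiP without sacrificing transcripts.

Second, hold reverse transcription to 90 minutes at 42°C for now, and retain gap filling ahead of the first denaturation.

Third, load five chips from one suspension: 2 mM, unsupplemented 4 mM, and 4 mM with each additive and with the pair. At equal depth, success means nearly the 2 mM FRiP with the 4 mM RNA UMIs per nucleus.

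These doses come from droplets and are unproven on your chip, so retitrate if background persists or barcoding weakens.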